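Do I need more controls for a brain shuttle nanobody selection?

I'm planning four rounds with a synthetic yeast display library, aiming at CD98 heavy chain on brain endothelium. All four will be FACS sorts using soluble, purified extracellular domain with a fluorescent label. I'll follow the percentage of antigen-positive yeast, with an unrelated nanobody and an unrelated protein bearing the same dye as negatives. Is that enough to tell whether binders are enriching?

Yes, that covers it. The case to worry about is cell panning with a pool selected on tissue membranes. Lamprey libraries raised and sorted on brain microvessel membranes can stick better to decellularized matrix than to live cells, and a negative clone on cells misses it. That is when you would deplete on matrix every round.

Your yeast only ever meet purified CD98 in solution, so no matrix plate or cell-deposited material is there to catch them. Set your gates with the two negatives and go ahead with the sorts.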